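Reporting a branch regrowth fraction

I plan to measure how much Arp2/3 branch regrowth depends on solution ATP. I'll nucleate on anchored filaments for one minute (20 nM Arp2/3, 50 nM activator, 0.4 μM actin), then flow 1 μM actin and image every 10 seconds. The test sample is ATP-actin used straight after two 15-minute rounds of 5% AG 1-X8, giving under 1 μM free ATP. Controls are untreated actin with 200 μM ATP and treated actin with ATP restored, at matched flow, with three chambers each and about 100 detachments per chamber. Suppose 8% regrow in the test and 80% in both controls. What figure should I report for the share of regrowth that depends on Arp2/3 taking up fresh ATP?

The step to examine is the resin treatment. Stripping free nucleotide with AG 1-X8 is a standard method for ATP-actin monomers, and it relies on the protein holding its own ATP tightly and being used before much of it unfolds. If your monomers lost their nucleotide, poor polymerization could masquerade as an ATP requirement of Arp2/3. Adding ATP back would not fully exclude this, because it could rescue both proteins.

Your material has the properties the method needs, though. Actin binds ATP with roughly nanomolar affinity, so at 1 μM actin, even with no free ATP initially, only a few percent would have to release it to restore equilibrium. The treatment is brief and you use the actin immediately. Explaining a tenfold fall in regrowth would take the loss of most of the polymerizable monomer, which is unlikely and would be obvious as slow elongation of surviving branches in the same movies. Full recovery with restored ATP also argues against substantial adsorption or irreversible damage.

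The other consideration is that under 1 μM ATP is not zero. A complex left on the mother filament might occasionally reload from that trace, so the remaining 8% need not represent an ATP-independent route. Even if all of those events used residual ATP, however, the share would only move from 90% to 100%, leaving the conclusion intact.

I would report that about 90% of regrowth depends on fresh ATP, calculated as (80 − 8)/80, alongside the raw fall from 80% to 8%. With about 300 detachments per condition, counting error gives a rough 95% interval of 86–94%, before any variation between chambers. State that this compares 200 μM with under 1 μM free ATP at your flow and actin concentration, and that residual ATP may make it slightly conservative.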